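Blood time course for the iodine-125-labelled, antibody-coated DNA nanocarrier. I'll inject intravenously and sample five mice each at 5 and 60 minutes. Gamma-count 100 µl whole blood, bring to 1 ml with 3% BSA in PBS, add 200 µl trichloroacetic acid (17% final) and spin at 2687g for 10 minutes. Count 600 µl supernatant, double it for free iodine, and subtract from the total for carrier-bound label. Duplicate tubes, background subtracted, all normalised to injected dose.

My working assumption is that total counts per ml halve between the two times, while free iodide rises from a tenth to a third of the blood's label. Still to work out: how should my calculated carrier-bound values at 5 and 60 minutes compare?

The final volume is 1.2 ml, so doubling the counts in 600 µl recovers the soluble label, apart from a small error due to pellet volume. Subtracting this from the total gives the precipitable label.

Set the 5-minute total to 100 units. Free iodide accounts for 10, leaving 90 bound. At 60 minutes the total is 50, of which 16.7 is free and 33.3 is bound.

Could free iodine come down with haemoglobin, albumin or the carrier and be scored as bound? Covalent attachment requires oxidation to a reactive iodine species, whereas the free label in blood is iodide. Its noncovalent binding to protein is weak, and roughly 1 M trichloroacetate will overwhelm a tracer amount in competing for those sites. The acid also disrupts red cells and releases their iodide. Even if a tenth of the free label came down at both times, the bound values would be 91 and 35, moving their ratio only from 0.37 to 0.38. That is too little to matter against normal variation between mice.

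The calculated carrier-bound value at 60 minutes should therefore be about 37% of the 5-minute value. This is a 63% fall, or about 2.7-fold, which is steeper than the halving of total counts because more of the remaining label is free.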